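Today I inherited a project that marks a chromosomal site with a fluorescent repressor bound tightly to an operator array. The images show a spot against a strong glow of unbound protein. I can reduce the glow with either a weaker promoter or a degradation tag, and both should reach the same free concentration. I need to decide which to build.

I will keep the protein stable and weaken its promoter. Equal free concentrations need not fill equal numbers of sites, because degrading bound molecules adds an off-rate. The apparent Kd rises by 1 + kdeg/koff, where kdeg/koff is the degradation rate over the dissociation rate, so tight binders suffer most. For unsaturated LacI in yeast, spots can be roughly fifteenfold dimmer, though that figure rests on one degron. I will plot spot intensity against background in my own cells and choose the lowest expression near the plateau.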